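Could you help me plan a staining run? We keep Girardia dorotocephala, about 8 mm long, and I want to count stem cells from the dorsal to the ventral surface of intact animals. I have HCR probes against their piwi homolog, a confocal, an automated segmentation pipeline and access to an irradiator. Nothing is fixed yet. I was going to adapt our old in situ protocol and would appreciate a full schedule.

The key change is to permeabilize with DEEP-Clear S1, a depigmentation solution that helps even after bleaching. Conventional protocols use proteinase K, which gets HCR labeling deeper but leaves cells barely brighter. S1 markedly improves both, and combining them gains nothing. An SDS soak helps with neither.

That ranking rests on one laboratory's work in small Schmidtea mediterranea. For your larger species, include digested and untreated groups in the first run.

1. Prepare normal worms, irradiated worms depleted of stem cells, and some for a no-probe control.
2. Fix in paraformaldehyde, reduce, store in methanol, rehydrate and bleach in formamide/peroxide.
3. Incubate in S1 for 30 minutes at 37°C. Wash in SSCT, which is 5× SSC with 0.1% Triton X-100.
4. At 37°C, prehybridize for 30 minutes and then hybridize for two hours with 10 nM probes.
5. Wash in HCR wash buffer at about 23°C, four times for 30 minutes. Leaving these washes at the standard 37°C costs about two thirds of the signal. Cooler washes are less stringent, so confirm that the irradiated worms lose their staining.
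6. Rinse in SSCT, equilibrate in amplification buffer and add each hairpin at 60 nM. Leave overnight at room temperature.
7. Wash in SSCT for over an hour. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine and wash again.
8. Use ProLong Glass to hold the animals still during long scans. Fluoromount-G or 80% glycerol gives slightly more signal. Stay away from Scale S4, which wipes out HCR fluorescence, and skip further clearing with DEEP-Clear S2.
9. Image all groups at fixed settings and plot per-cell intensity against depth. Examine single deep planes, since a maximum projection can look good despite a faint interior.
10. Count the deepest region you need by hand and compare with your pipeline. Brighter staining alone does not establish accurate counts.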